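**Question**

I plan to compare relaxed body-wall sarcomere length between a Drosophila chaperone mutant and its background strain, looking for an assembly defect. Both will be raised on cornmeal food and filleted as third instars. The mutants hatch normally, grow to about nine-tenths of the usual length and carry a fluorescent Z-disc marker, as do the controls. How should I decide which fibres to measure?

**Best answer**

Notice that your animals will match in stage while differing in size. If a readout partly tracks such a side variable, an imbalance can create a group difference or bury one. Scores for antibody coating of gut bacteria, for instance, can depend on how deeply two fractions were originally sequenced, even after read counts are equalised, possibly because of earlier error filtering.

In fly larvae, bigger animals tend to have longer sarcomeres. Sample freely, and ordinary small mutants could be reported as having faulty assembly.

Experience differs between labs, so start by graphing sarcomere length against fibre length for each strain. Stick to one muscle, such as VL3, and pin every fillet alike. Set a common fibre-length window before the main experiment, using 400–500 µm if both strains cover it, and compare one mean per larva. Leave out Tubby animals, whose sarcomeres are shortened, and assay crawling, because muscles that contract less can develop longer ones.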